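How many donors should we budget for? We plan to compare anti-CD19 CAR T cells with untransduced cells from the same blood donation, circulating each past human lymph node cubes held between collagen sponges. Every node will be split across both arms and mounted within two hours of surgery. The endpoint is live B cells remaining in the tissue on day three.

Variation between donors is the usual worry, but splitting every node lets each serve as its own control. What affects your calculation more is that the targets can drift out of the place where you count them. A current carries off poorly secured material regardless of treatment, and replication cannot separate that loss from the one you care about.

In sponges, lymphocytes wash into the medium, probably because they are weakly anchored, and the tissue becomes less viable. Both arms would lose live B cells, leaving less killing to detect. You could size the study around that handicap, or dismiss an active product.

Base the donor number on a pilot in agarose, which improves retention and survival. Set four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, without sponges, and perfuse. At 24 hours, add one T cell to the medium per tissue B cell, and harvest 48 hours later. Leave the gel on. Although its pores seem too small, a few CAR T cells reach the tissue and measurably deplete B cells. The evidence comes from one laboratory, so estimate your own effect size. Take the paired differences from a few embedded nodes, and use their mean and spread in your power calculation.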